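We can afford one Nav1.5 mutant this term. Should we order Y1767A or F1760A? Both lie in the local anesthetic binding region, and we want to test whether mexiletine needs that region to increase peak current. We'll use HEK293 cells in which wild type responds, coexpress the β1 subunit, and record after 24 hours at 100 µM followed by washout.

You are choosing between contacts in one pocket, for an effect other than the one that made the pocket famous. Their order of importance needn't carry over, because the drug may occupy the pocket differently for each effect.

F1760 leads for acute block. In trafficking channels, mexiletine probably contacts Y1767 and is too small to reach F1760 as well, though that picture comes from docking. Choosing F1760A would leave you with a persisting response and a false argument against the region.

Order Y1767A, since mexiletine's chronic enhancement vanishes with that mutation and survives the other. Run it alongside wild type, splitting each transfection between drug and vehicle. Hold near −140 mV, verify full availability, and compare the treated-to-vehicle current density ratios. If only wild type rises, you have support for a binding requirement, with altered folding or gating still to be excluded.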